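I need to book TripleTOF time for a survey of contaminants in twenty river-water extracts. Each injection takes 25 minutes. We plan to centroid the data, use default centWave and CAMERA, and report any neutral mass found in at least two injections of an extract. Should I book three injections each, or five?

Replication helps with random misses, but this plan has a fixed qualifying test, which will fail the same weak cases repeatedly. It's like requiring protein partners to pull each other down both ways, when some real pairs only ever work in one direction.

My second piece of evidence is an adduct or fragment. If it's routinely rejected, five injections will merely agree on a contaminant list that is too short.

And centWave's default prefilter, three scans at 100, can reject most such ions in centroided TripleTOF data while keeping most [M+H]+, leaving CAMERA nothing to pair. I'll first run spiked river extract with `prefilter = c(0, 0)` and loose peak-shape grouping. Once the spiked compounds keep their companions, I'll choose between three and five from how consistently their masses recur.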